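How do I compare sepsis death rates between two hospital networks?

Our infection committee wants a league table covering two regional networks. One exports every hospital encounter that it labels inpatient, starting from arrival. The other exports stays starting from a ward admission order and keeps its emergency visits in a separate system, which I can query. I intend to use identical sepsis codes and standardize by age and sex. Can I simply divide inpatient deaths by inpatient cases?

First find out where each network puts someone who dies before an admission order is written. If only one export includes that person, the other network's mortality will look lower for that reason alone. This happens with heart attacks, where U.S. inpatient data omit early deaths that Germany counts. For your sepsis data, it is a risk to measure.

Sample the emergency records for unadmitted sepsis deaths, and compare the proportion of deaths falling on the arrival date in each export. If the networks capture early deaths alike, or almost none are missing, your simple rate is fine, with same-day stays included.

Otherwise, pull every omitted emergency death with sepsis listed first. Add that number, E, to the affected network's deaths, D, and cases, N, giving (D + E)/(N + E). Keep your other rules fixed.

Also rerun both original exports without stays that open and close on one date. Treat this as a sensitivity check, since it discards real deaths and may disagree with the addition method in sepsis. If deaths are missing, give the committee all three ratios and base the comparison on the one that restores them.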